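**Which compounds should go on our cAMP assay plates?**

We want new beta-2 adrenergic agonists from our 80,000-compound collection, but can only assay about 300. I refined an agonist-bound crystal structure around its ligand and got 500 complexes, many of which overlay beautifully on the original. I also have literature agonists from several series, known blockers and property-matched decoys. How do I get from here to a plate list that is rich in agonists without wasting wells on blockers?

**Best answer**

Settle which pocket to use first, and don't let those overlays decide. Your collection gets docked after the ligand has gone. A complex with the agonist swung around its ionic anchor, or even without the salt bridge, might sort compounds best. A beautiful overlay might do worse than your unrefined structure.

Start by ranking on an equal-weight sum of normalized docking and protein-quality scores. Take around 25, with no pose requirements.

Turn each, plus the crystal, into an interaction fingerprint. For every pocket residue, flag hydrophobic, aromatic and ionic contacts and strong and weak hydrogen bonds, keeping charge signs and donor/acceptor roles distinct. Run hierarchical clustering with Jaccard distance, which is one minus intersection over union. Try a 0.6 cutoff and move it until the tree gives a handful of clusters.

Now comes the part that matters most: **test the top member of each cluster, even a cluster of one that looks absurd**. Test small clusters in full if you can, as a runner-up may win.

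Hold back some agonists. Dock the others, your blockers and your decoys into those models and the crystal three times, keeping each compound's best score. Find the area A under true-positive rate versus the square root of false-positive rate, and report 100 × (A − 1/3)/(2/3), where chance gives zero. Score agonists versus decoys and agonists versus blockers separately. The latter addresses your wasted wells.

Also calculate each series' enrichment at 1%, 5% and 10%, as its recovered fraction over the library fraction taken. Refinement favors your starting ligand's relatives, so one series could account for an apparent improvement.

The evidence behind this is modest, and a good screener's pose needn't be physically right. Check your favorite against the held-back agonists, use the crystal if it does better, and fill your plates from the winner's ranking.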